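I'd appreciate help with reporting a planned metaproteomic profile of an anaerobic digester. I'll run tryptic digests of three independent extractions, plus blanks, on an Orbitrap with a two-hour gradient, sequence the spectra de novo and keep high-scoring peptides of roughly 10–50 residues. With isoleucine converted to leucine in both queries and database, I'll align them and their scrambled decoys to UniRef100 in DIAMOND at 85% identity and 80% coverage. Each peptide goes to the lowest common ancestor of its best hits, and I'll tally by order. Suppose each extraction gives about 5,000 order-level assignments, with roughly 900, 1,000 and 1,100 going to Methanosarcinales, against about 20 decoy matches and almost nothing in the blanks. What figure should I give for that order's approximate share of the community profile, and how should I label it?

Let's put the three fractions on the board: 900, 1,000 and 1,100 out of 5,000 give us 18%, 20% and 22%.

Could de novo errors have produced that share? Swapped neighbours and equal-mass substitutions do occur, and merging isoleucine with leucine removes only one ambiguity. But our 20 decoy matches against 5,000 assignments suggest chance matching of roughly 0.4%. Scrambled decoys don't fully capture nearly correct sequences landing on a relative, so we should consider those separately. A high-scoring peptide with a small error will usually still match its original family best, fail the threshold, or tie across taxa and move to a higher rank. To shift our answer by five percentage points, we would need a net 250 or so peptides per extraction to cross into or out of this one order. Errors with no particular taxonomic direction are unlikely to do that, and the blanks make background contamination negligible.

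Next we ask what the denominator represents. We have counted peptides that were detected and could be placed at order level. Conserved peptides and poorly represented lineages drop out, while organisms contributing more protein generally supply more identifications. That limits the label without changing the fraction. A substantial Methanosarcinales signal is also entirely reasonable in a digester, where methanogenesis enzymes are abundant.

We should report about 20%, with wording such as: "Methanosarcinales accounted for approximately 20% of peptide assignments resolved to order level (range 18–22%, three independent extractions, about 5,000 assignments each)." We can describe that as an approximate measure of its contribution to community protein, which need not equal its share of cells. We should also state whether we counted spectra or distinct sequences, and give the taxonomy version, since some place Methanothrix in a separate order.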